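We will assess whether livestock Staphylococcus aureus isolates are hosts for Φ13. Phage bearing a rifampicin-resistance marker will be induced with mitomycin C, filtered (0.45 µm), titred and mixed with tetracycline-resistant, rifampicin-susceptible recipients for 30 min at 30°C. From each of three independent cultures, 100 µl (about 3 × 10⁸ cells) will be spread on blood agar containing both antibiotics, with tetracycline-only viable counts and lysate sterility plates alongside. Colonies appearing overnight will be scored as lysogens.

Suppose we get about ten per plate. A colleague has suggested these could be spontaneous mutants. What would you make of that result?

The recipients already resist tetracycline, so they need only rifampicin resistance to grow on these plates. In S. aureus, any of several single substitutions in rpoB provides it, and such mutants typically occur at roughly 10⁻⁸ to 10⁻⁷ per cell. Spreading 3 × 10⁸ cells should therefore give roughly 3 to 30 colonies with no phage at all. Ten colonies corresponds to about 3 × 10⁻⁸, squarely within that background.

The planned controls cannot reveal this. Lysate sterility plates exclude surviving donor cells, and tetracycline-only counts supply the denominator, but neither measures recipient mutation. Agreement among three cultures does not help, because each generates its own mutants. Nor does overnight scoring, since the mutants exist before plating and many grow almost normally.

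The colleague's explanation is therefore the likeliest one, and the colonies should not be scored as lysogens. The result does not show that the isolates are hosts, although it does not exclude rare transfer. Each culture should be split and plated at the same density with and without phage. Colonies should then be purified and tested by PCR for the marked phage and an integration junction. Loss of β-haemolysis is a useful screen because Φ13 normally inserts into hlb, though integration elsewhere would leave haemolysis intact. If transfer is this rare, a marker with much lower spontaneous background, such as a kanamycin-resistance cassette under stringent selection in susceptible recipients, would be a better choice.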